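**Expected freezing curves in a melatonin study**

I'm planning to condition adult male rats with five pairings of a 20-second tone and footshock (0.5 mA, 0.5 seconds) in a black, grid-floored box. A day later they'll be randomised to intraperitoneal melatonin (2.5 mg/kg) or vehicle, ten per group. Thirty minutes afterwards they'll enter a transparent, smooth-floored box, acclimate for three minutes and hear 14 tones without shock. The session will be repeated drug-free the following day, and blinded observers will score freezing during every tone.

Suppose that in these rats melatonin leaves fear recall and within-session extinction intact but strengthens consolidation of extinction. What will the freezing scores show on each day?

The first extinction session measures recall of the tone memory and then new learning that the tone is safe. Consolidation of that learning takes place mainly over the following hours, so an effect confined to consolidation should become visible in the second session.

One possible complication is that melatonin could change freezing to the chamber, or cause stillness that is scored as freezing, which would carry into the tone scores. To explain a group difference, that baseline shift would need to be comparable in size to the difference during tones. This is unlikely here. The transparent, smooth-floored box is distinct from the conditioning box, and the shocks are moderate, so generalised freezing should be low. Any sedation would act on the injection day and tend to increase immobility, whereas the decisive comparison comes about 24 hours later, long after melatonin has cleared. Scoring the three-minute acclimation periods would readily confirm similar baselines.

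A floor effect could also conceal the benefit if vehicle rats retained extinction almost perfectly. However, one session of 14 tones after five pairings usually leaves appreciable fear the next day, so compression is likely only towards the end of the second session.

On the first extinction day, the curves should overlap, with both groups freezing strongly to the opening tones and declining at similar rates to similar levels. On the drug-free day, vehicle rats should show a partial return of freezing, above their previous final level but generally below their initial level. Melatonin rats should freeze less from the first tones, remaining closer to where they finished the day before. The gap should be clearest in the early tone blocks and may narrow as both groups extinguish further.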